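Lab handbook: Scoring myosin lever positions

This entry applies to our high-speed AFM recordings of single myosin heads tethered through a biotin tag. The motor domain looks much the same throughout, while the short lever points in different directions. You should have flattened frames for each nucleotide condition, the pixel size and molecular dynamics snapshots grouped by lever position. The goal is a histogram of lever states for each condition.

A tethered head wobbles from one scan line to the next, which roughens its silhouette. Static template fits can sacrifice the lever to match that roughness, even when the tip is known and tilt is limited.

1. Render clean snapshots with varied poses and tips, because the denoiser needs targets.
2. Render them again, redrawing a Gaussian offset from the starting pose on every line. This matters most, because it teaches the network what to ignore. Use standard deviations of 0.9 nm sideways, 2.5° tilt and 5° in-plane, limited to 1.2 nm, 5° and 10°.
3. Widen those values if our recordings look rougher, because underestimating motion costs more than overestimating it.
4. Train a classifying and denoising vision transformer on at least a million min–max-scaled pairs. Use cross-entropy plus 100 × mean squared error, so it learns both tasks.
5. Classify background-zeroed, centered crops before fitting the chosen state's central structure to the denoised output. This order stops orientation fitting from changing the state.
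6. Check distorted images from reserved trajectories, merge confused states and confirm that attention falls on the lever in real frames, because the approach has had little experimental testing.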